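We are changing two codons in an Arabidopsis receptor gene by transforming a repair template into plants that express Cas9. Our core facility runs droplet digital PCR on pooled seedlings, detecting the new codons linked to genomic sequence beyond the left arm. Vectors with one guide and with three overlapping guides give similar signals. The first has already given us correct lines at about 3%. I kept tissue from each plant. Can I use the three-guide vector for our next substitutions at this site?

A droplet lights up whenever it holds a molecule with your edit joined to the left flank, whatever happened at the other end. Your signal therefore combines precise alleles with one-sided repairs. It can stay level even when extra guides have cut precise yield severalfold, which is a real risk where one guide already works well. Duplicating that guide is no safer and may add no cutting.

Go back to the individual samples. Amplify across the locus with both primers outside the arms, then sequence, since codon changes leave product size unchanged. Count a plant only if the entire allele is right. Compare those counts between vectors with Fisher's exact test, and see whether indels rose at all. Do make this check, because the evidence is narrow and not every lab sees the effect. With few events, a nonsignificant difference will not establish equivalence.

Meanwhile, build the next substitutions with one cassette. Screen about 3/0.03, or 100, transformants each for a 95% chance of at least one success. Save multiple cassettes for sites that target poorly.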